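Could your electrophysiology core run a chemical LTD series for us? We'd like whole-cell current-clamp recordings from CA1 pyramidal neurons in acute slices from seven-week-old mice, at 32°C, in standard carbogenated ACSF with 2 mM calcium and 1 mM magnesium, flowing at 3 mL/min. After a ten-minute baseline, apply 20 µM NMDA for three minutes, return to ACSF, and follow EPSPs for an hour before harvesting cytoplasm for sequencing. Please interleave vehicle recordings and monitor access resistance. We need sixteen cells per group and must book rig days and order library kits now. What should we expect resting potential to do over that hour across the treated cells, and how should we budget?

The usual expectation is that NMDA depolarizes the cell, washes out, and leaves a normal resting potential with smaller EPSPs. That picture comes largely from field recordings in young rodents, where neurons keep their cytoplasm and nobody follows an individual cell's voltage. A few failing cells would simply add to the apparent depression. You need each dialysed, nearly adult neuron to stay healthy for an hour.

Oxygen supply and slow washout worry me little at 32°C and 3 mL/min, and your vehicle recordings and access monitoring should expose ordinary drift. The induction itself concerns me more. In current clamp with 1 mM magnesium, depolarization relieves the NMDA receptor block and admits more current, so cells may fire hard and enter depolarization block. They must then clear a large sodium and calcium load while the pipette dilutes their metabolites and buffers.

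Most should repolarize initially, perhaps undershooting as the sodium pump works. But calcium overload can have delayed effects, so early recovery would not guarantee a stable hour. A cell could depolarize again with perfectly good access, shrinking its EPSPs through lost driving force and shunting. You would then be sequencing an injured neuron labelled as LTD, and the vehicle group would give no warning.

I therefore expect a mixed population, with some cells settling near baseline and a substantial fraction depolarizing progressively, possibly by tens of millivolts. I am moderately confident of that risk, but cannot predict the fraction.

We can run the series. As a planning allowance, book about forty treated attempts and twenty-four vehicle attempts, roughly twenty rig days at three or four daily. Use the first eight treated cells to measure full-hour yield before releasing spare days, and harvest only cells meeting preset limits for resting potential and input resistance. Order about forty libraries, since rejected cells cost rig time but no kits.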